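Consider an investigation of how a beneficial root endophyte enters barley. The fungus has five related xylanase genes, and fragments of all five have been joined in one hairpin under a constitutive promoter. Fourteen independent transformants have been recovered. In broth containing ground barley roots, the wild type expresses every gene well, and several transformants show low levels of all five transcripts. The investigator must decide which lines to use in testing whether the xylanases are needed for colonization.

The decision should rest on expression in colonized barley. Knockdown belongs to a line in a particular environment, and a gene that is well expressed and readily silenced in broth may escape in living tissue, sometimes exceeding its wild-type level. Neither a constitutive promoter nor plant material in the medium prevents this. Cross-regulation among related genes is one plausible explanation.

Begin with a time course of the wild type in the barley system intended for the colonization test. Choose early and established stages that include the induction of every target. Then, before discarding any candidates, inoculate plants with the transformants, the wild type and an empty-vector control, and harvest at least three biological replicates at each stage. Broth cultures serve only as a comparison and a check on growth.

Measure each xylanase separately, together with untargeted paralogs, using primers outside the hairpin fragments. Normalize to stable, fungus-specific references, so that less fungus is not mistaken for less expression. For efficiencies near 100%, the calculation is as follows.

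ΔCq = Cq of target − mean Cq of references

ΔΔCq = ΔCq of transformant − ΔCq of wild type in barley at the same stage

Relative expression = 2^(−ΔΔCq)

Rank the lines on each gene in the host. Four values of 0.1 and one of 2.1 would average 0.5, disguising a doubled transcript as general silencing. Weigh abundance as well, since a sharply induced gene may remain a minor contributor. Where the same gene escapes in all lines, redesign the construct or confine the conclusion to the others. Normal colonization by such lines cannot show that the family is unnecessary.

During the colonization test, repeat these measurements, require agreement among independent lines and, where practical, assay total xylanase activity, which may decline only modestly.

The evidence for condition-dependent silencing is limited and comes from pathogenic fungi. Setting the broth and root values side by side shows whether it extends to a given endophyte.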